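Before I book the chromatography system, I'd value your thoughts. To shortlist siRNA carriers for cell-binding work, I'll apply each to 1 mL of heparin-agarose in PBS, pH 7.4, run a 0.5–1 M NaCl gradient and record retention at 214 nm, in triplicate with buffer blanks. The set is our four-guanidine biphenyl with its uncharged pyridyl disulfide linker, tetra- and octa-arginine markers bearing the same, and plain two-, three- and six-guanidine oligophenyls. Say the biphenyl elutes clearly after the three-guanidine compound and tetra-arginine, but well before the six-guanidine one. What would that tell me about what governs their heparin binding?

My first reading is that guanidine number sets the broad order, since four falls between three and six, while presentation also matters, since your biphenyl beats tetra-arginine with the same count. A rigid scaffold may place the groups better for pairing with heparin's sulfates.

What could undo that? The linker is on the biphenyl but not the plain oligophenyls, so I wonder whether it adds retention. It would have to be worth about as much as a guanidine to explain the gap from the three-guanidine compound. But its pyridine is essentially unprotonated at pH 7.4, heparin-agarose is very hydrophilic, and 0.5–1 M NaCl is unlikely to drive much hydrophobic sticking by one small ring. Tetra-arginine also carries it, so it can't readily explain that gap, and the six-guanidine compound binds hardest without it.

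So the first reading holds. Binding strengthens with guanidine number, and at equal number the biphenyl scaffold binds better than the flexible peptide. I'd book the system with the set you have and shortlist by retention.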